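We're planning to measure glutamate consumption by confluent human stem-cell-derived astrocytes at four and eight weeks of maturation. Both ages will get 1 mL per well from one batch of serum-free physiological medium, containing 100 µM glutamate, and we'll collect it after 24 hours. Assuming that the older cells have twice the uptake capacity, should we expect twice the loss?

Variation in the medium would ordinarily be the first suspect, but a shared batch removes it. Think instead about how much can happen between one addition and one distant measurement. A substance that turns over quickly may be gone well before anyone looks. Bacteria making the pigment pyomelanin illustrate this: its precursor can abound at first colour but be undetectable in a fully brown culture, probably because it oxidises.

Your day-old medium could be equally uninformative. If both ages use up their glutamate, the ratio will be near one, and maturation will seem to have achieved nothing.

I suspect that outcome because patient-derived glioblastoma monolayers, which handle glutamate much as astrocytes do, can clear 100 µM in around 3 hours. For the next 21 there is hardly any to take up, so a 24-hour loss reflects the ration and conceals the rate. Results aren't consistent across labs, and your cells need their own test. Sample both ages at 0, 0.5, 1, 2, 3, 6 and 24 hours, beside cell-free wells. Look for your twofold difference in the early slopes, using only points comfortably above the detection limit.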